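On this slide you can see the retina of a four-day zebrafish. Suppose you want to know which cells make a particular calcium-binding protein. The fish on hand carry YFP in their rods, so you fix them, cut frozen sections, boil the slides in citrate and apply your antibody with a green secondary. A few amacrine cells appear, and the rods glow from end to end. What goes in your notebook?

Write "expressed in rods" and you may have credited the antibody with light that came wholly from the transgene. We expect boiling to wreck fluorescent proteins, and in these preparations GFP does go dark. But YFP and DsRed can keep shining, even after lithium borohydride under a bright lamp. Your green channel collects YFP along with the dye. Nor will the pattern help you, because a soluble reporter fills a cell just as a cytoplasmic protein does.

So write "rods undetermined". The amacrine cells have no reporter, and their labelling may stand if the antibody is sound.

Then move your target to far-red and let YFP show you where the rods are, or stain siblings without the transgene. Leave the primary off a section from the reporter line as well. Real far-red labelling should go away.

Laboratories disagree about how well reporters survive, so look for yourself. Photograph unstained tissue before and after the boil, at your staining exposure. Only when it looks like a boiled non-transgenic sibling may you reuse green.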